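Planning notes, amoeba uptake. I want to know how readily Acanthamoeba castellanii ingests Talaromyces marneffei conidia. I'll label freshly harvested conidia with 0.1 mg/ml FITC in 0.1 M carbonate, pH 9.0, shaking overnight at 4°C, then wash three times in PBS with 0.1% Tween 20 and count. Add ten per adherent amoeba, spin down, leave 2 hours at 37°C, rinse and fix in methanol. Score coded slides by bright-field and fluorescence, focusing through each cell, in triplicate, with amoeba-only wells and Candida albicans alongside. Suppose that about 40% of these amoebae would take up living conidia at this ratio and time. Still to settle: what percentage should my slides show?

FITC reacts with exposed amino groups, mainly on proteins of the conidial wall. The carbonate buffer keeps enough of those groups unprotonated to react, and the washes remove free dye and alkali before the amoebae meet the spores. The result is a fluorescent surface on an otherwise intact conidium.

Could a night at pH 9 kill them, leaving me measuring uptake of dead spores? For that to change the percentage, labelling would have to kill a large share, and the amoebae would also have to treat those spores quite differently. Neither is likely. Dormant conidia have tough walls, pH 9 at 4°C is mild for them, and this is an ordinary dye concentration for labelling live fungi. The cold also holds back germination. Over two hours, ingestion depends mostly on contact and surface recognition, and Acanthamoeba readily engulfs dead microbes and even latex beads. The labelling can stay as planned.

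For scoring, count an amoeba as positive if at least one fluorescent conidium lies within its outline and focal depth. Rinsing removes loose spores, focusing separates internal ones from those sitting on top, and the amoeba-only wells set the background. The FITC signal survives methanol fixation.

My slides should show about 40% of amoebae containing conidia. At 200 amoebae per slide, sampling error is roughly 3.5 percentage points, so replicates from the mid-30s to the mid-40s would be unremarkable.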